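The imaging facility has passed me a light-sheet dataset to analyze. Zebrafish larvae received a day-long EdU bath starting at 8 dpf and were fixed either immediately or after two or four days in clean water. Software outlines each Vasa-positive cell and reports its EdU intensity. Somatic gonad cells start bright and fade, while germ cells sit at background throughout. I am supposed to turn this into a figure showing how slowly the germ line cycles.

A chase tells me nothing about cells that never took the label. At these ages, EdU immersion can leave germ cells blank although they are dividing, and a different microscope won't fix that. The somatic signal only validates the somatic measurement.

First I'll extract germ cell totals per gonad at each age. An increase without any labeling points to assay failure. Not every lab finds this, so our own counts matter.

Then I'll request stage-matched larvae stained for Vasa and phospho-histone H3, with tyramide amplification of the histone signal. That mark doesn't depend on an analog getting in. My instinct is that it will be too rare, but stained this way it can appear in around half of normal germ cells at 10 dpf. The classifier must accept signal filling the nucleus, since training it solely on metaphase and anaphase shapes would lose prophase.

With planes no more than 5 µm apart, I'll compute 100 × positive germ cells / total germ cells per gonad. I'll plot that as a relative index, without deriving cycle times.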